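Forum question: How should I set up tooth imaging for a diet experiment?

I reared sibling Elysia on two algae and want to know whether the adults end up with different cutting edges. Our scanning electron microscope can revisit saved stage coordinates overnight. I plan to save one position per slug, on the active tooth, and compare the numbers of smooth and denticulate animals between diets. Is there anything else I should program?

Best answer: Save positions for every fully formed, accessible tooth, including the whole descending limb. One slug can carry both edge types, and an old tooth can have denticles when the active tooth has none. Your design could classify two similar slugs differently just because of which tooth was in use.

Mount each radula on its side, take an overview and number outward from the active tooth in both directions. Program close-ups covering each entire edge. Next morning, revisit apparently smooth edges and tilt the stage before accepting them. Mark hidden, dirty or broken edges as unscorable.

For each slug and limb, report denticulate teeth over scorable teeth, retaining their positions. Keep mixed animals as a category, and treat teeth as subsamples of their slug.

Be careful about blaming abrasion by the algae. Consistently denticulate unused teeth with smooth used teeth would support wear, but feeding cannot explain smooth, fully formed unused teeth. The frequency and cause of mixed radulae are unknown, so check several adults on each diet before interpreting any difference.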